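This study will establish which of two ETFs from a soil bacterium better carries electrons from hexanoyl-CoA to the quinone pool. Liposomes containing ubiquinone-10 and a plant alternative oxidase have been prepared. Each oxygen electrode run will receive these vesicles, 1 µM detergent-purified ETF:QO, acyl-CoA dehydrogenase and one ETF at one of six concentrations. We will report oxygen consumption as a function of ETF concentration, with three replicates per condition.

ETF:QO will be added directly to the prepared vesicles. The timing of its addition matters when the readout depends on a proton gradient. In an ATP synthesis assay, late addition at about 0.5 µM or more can lower output, probably through proton leak, and the enzyme should be incorporated before detergent removal. Our chain ends in alternative oxidase, which pumps no protons, and our readout is oxygen uptake. There is no gradient to protect, and ETF:QO binds membranes spontaneously and transfers electrons when supplied this way.

For each run, we will record a baseline, start the reaction with hexanoyl-CoA and fit the initial linear decline in oxygen. The baseline slope will be subtracted. Controls lacking ETF or ETF:QO will reveal any oxygen consumption that bypasses the complete chain. Vesicle, dehydrogenase and ETF:QO amounts will be held constant.

Corrected rates will be plotted against ETF concentration. Where the curves saturate, we will compare apparent maximal rates and half-saturating concentrations, with confidence intervals, and interpret them as measures of electron transfer through this chain.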